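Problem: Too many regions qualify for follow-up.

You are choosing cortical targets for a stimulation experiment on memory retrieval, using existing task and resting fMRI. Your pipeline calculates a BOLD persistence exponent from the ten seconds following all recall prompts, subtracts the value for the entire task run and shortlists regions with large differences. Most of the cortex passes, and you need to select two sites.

Rebuild the shortlist. Joining brief task excerpts usually elevates the exponent to around the level of segmented rest, so your subtraction partly ranks processing effects. Assemble retrieval, encoding and shuffled resting segments with matching segment and total lengths. Run detrended fluctuation analysis on each, fitting the same small scales where all log-log curves are straight. Rank individual regions by how retrieval differs from encoding and from segmented rest, in either direction. Recheck rejected sites too, because strongly engaged regions may show no elevation and could have missed your original list.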